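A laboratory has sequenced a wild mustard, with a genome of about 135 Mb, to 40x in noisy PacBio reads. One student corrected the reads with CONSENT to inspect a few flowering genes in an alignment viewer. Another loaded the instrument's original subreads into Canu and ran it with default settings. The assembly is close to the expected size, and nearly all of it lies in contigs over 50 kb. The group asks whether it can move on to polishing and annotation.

Drafts like this arise when Canu takes noisy reads through its three stages. It corrects the reads against one another, trims unsupported sequence, and joins what remains into contigs.

Trouble can occur when CONSENT output is substituted for the first stage. On a genome of this size, that substitution can reduce contiguity tenfold or more and leave about a third of the sequence unassembled. Here, however, Canu received the original subreads and corrected them itself. The CONSENT file was used only for viewing genes, so it cannot have affected the contigs. The total length and the share in long contigs also show no sign of collapse.

The group should therefore proceed as usual. Align the subreads to the draft and polish it with a tool suited to noisy PacBio data. Check base accuracy and conserved gene completeness, and inspect places where read coverage suggests a false join. If these routine checks are satisfactory, mask the repeats and annotate the genes.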